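Pale halos surround the veins of an Arabidopsis leaf when those veins make an RNA that silences a gene needed for greening. The halos supposedly report movement between cells. Yet mutants with defective movement still show them, probably because the RNA also travels in sap and through less affected channels. An outcome with two supports can survive losing one.

Now take that thought to the biochemistry bench.

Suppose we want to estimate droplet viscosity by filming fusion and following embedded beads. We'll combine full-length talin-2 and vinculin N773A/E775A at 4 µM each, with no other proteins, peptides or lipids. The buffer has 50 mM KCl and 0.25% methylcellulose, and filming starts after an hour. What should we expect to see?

We have made one lesion and are watching a distant consequence, so any surviving support could hide its effect. The damaged plant channels are our mutated head–tail contact. The RNA's other paths are vinculin's second contact, and the stubborn halo is a protein that stays shut. Expect essentially no droplets to film. You might even conclude, wrongly, that these proteins cannot condense together.

The botanist can sidestep the alternative path by making the RNA elsewhere. We have to break ours, because vinculin condenses closed talin-2 by itself only when both contacts are disrupted. Add K944Q, R945Q and K1061Q to N773A/E775A. Keep the whole protein, as its talin-binding fragment won't do. Then titrate from 1 to 6 µM and film droplets of equal age.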